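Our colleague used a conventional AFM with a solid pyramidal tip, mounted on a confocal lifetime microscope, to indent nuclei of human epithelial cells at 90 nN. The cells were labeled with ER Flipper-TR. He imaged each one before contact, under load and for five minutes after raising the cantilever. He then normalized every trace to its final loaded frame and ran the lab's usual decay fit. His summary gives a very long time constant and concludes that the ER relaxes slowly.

The time constant may not describe relaxation. His fit assumes that stress ends when the cantilever lifts, yet a pyramid leaving a deep indentation appears to strain the membranes again. ER and envelope lifetimes then overshoot their loaded values, which a decay fit can misread as sluggish recovery. The rise needs no injection, so a solid tip offers no assurance against it.

He should first subtract the final loaded lifetime from the first unloaded one in each cell, separately for ER, envelope and contact site. He should compare these differences with changes over matching times in untouched cells and continuously indented cells. An increase exceeding both suggests withdrawal stress and does not belong in a passive decay model.

To measure recovery, he should repeat the experiment with a sharpened cylinder of similar stiffness, leaving hold time and retraction speed unchanged. Cylinders act more locally, avoid the overshoot and can reveal actin drug effects that pyramids obscure.

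The supporting evidence is sparse and comes from FluidFM, so a small pilot with both tips should come first.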